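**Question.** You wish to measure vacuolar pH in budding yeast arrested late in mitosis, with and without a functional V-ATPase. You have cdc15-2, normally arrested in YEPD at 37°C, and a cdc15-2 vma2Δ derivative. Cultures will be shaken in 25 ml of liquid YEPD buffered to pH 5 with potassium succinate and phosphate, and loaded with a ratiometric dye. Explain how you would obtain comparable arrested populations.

**Model answer.** The design takes a conditional block established in one medium and relies on it in another. Whether a temperature is restrictive can depend on what the cells are growing in, so an arrest protocol cannot simply be assumed to transfer.

Here the block is supplied by cdc15-2 and the change is the buffer. If the single mutant kept dividing while the double stopped, the experiment would compare cycling cells with arrested ones, and any cell-cycle difference in pH would be credited to the V-ATPase.

There are specific grounds for suspicion. On pH 5 YEPD plates, the temperature-sensitive mutants glc7-12 and rsp5-1 grow at 37°C, although each grows very poorly when a vma gene is also deleted. They affect different enzymes and the mechanism is unknown, so a mitotic kinase cannot be exempted for seeming unrelated to pH. Equally, two alleles on agar do not establish what a third does in liquid.

I would first grow wild type and cdc15-2 in buffered and unbuffered broth at 25°C and 37°C, following cell number and nuclear morphology. Continued mutant division at 37°C only with buffer would indicate suppression, while division in both would call for checking the strain and incubator. If suppression appeared, I would try unbuffered medium for both strains, and measure pH only after confirming that each accumulates as large-budded cells with separated nuclei.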